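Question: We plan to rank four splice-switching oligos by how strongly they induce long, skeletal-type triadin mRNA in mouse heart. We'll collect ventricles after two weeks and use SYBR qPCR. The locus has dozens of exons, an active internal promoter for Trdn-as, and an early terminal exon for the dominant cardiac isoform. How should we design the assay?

Answer: You'll be recognising a whole transcript by one small piece, and a tag that separates two known types may also belong to a third. Neuroscientists meet this with Trpv1-Cre, a genetic tool for targeting pain and temperature neurons that also catches some position-sensing ones.

Your third type comes from the Trdn-as promoter, which also drives a sense RNA that splices an unannotated first exon onto triadin's 3′ exons. Primers there would inflate the baseline and shrink every fold induction, so you might discard a useful oligo.

Put the forward primer upstream of that promoter, in the last shared sequence around exon 8, and amplify across the splice into skeletal-specific exons 9–10. Avoid the cardiac-specific end. This can detect intermediate isoforms too, so confirm your winner by long-range PCR or western blot.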